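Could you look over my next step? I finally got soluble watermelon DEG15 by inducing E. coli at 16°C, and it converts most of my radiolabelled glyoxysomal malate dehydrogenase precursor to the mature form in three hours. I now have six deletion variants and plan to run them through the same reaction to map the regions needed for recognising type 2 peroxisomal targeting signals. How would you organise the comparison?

Change substrates first, or you may simply map general protease activity. Your precursor matures in vitro even with unrelated proteases.

Test fresh full-length enzyme on thiolase and glyoxysomal citrate synthase precursors, beside buffer and inactive-enzyme controls. Proceed only if both show distinct, enzyme-dependent mature bands. The assay remains unproven, so try plant-derived dimer as a positive control.

Your bacterial protein may fail despite calcium and calmodulin. If so, express the variants in deg15 knockout plants, preserving their peroxisomal targeting signal, and immunoblot for thiolase maturation and for each variant's accumulation.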